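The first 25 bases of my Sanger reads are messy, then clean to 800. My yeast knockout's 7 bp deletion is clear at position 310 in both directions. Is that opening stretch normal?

Yes, that's normal. The first 20 to 40 bases of a Sanger read are usually messy because the shortest fragments resolve poorly in the capillary. Your deletion sits well inside the clean region and shows in both directions, so there's no need to resequence.

Trim the opening stretch before aligning and carry on. A 7 bp deletion within the coding sequence shifts the frame, and single peaks continuing beyond it are what you'd expect from a pure clone. Translate the edited sequence to note where the new stop codon falls, then freeze a stock. For future reads, keep primers at least 60 to 100 bases from anything you need to see.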